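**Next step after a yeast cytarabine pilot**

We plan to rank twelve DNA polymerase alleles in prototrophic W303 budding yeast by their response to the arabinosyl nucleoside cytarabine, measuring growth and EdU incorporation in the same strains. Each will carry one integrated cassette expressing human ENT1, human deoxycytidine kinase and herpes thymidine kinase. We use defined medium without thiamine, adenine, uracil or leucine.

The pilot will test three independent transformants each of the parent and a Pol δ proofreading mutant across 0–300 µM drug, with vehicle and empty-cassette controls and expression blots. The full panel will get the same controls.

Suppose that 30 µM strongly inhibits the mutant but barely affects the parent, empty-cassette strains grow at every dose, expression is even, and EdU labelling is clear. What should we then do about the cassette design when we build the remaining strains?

That result would show the cassette doing both jobs you need. Yeast normally takes up and phosphorylates these nucleosides poorly, so inhibition that requires the cassette points to cytarabine being imported and activated, while clear EdU labelling shows that the thymidine kinase route works. Healthy empty-cassette strains argue against nonspecific toxicity, and even expression across three independent transformants makes a dosage difference or stray mutation an unlikely explanation for the mutant's sensitivity.

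The parent's weak response at 30 µM might tempt you to boost ENT1 or deoxycytidine kinase. But that gap between parent and mutant is what lets you rank alleles, and your series already extends tenfold higher for the more tolerant ones. Stronger activation could simply crowd the sensitive alleles together at no growth.

Drug depletion is unlikely to distort the comparison. A millilitre at 30 µM contains 30 nanomoles, while ten million cells occupy only about half a microlitre. Even if they accumulated drug metabolites to one millimolar, they would hold under 2% of the supply. Your defined medium also provides no nucleosides to compete for uptake or phosphorylation, and prototrophs can make the nutrients you have omitted.

Proofreading mutants could break the cassette and become resistant more often than the parent. Yet even if one cell in ten thousand started out resistant, it would need about thirteen extra doublings to catch up with the rest, and an ordinary growth assay spans only five to seven. Integration also avoids the much more frequent losses you would get with a plasmid. Other alleles might alter expression or baseline growth, but the blots and vehicle controls you are carrying into the full panel already cover that.

Keep the cassette exactly as it is and build the remaining strains with the same construct at the same site, using the controls you have planned. Given the pilot outcome you describe, I would be confident going ahead.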